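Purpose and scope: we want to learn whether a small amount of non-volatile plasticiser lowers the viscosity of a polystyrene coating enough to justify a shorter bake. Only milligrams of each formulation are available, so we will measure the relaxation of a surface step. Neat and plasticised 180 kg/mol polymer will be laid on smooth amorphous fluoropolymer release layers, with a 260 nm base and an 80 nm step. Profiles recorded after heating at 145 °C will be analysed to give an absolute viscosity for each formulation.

The analysis must separate sliding from softening, because either broadens a step faster and a good fit cannot tell them apart.

For the neat polymer, we expect a slip length b near 330 nm. Slow flow restrains slip, yet chains above about 100 kg/mol retain 300–350 nm on this surface. The governing scale is the size of a monomer multiplied by the number between entanglements, and only short chains fall to tens of nanometres. At our mid-step thickness of h₀ = 300 nm, the factor 1 + 3b/h₀ exceeds four. An uncorrected fit would therefore understate viscosity about fourfold.

That factor may not cancel between formulations, because plasticiser could alter entanglement or adsorption. The neat-polymer value is untested for blends, so each formulation will be calibrated separately:

1. We will bake an identical film on bare silicon beside each test film.
2. We will fit it without slip for v, and calculate viscosity as surface tension divided by v.
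3. We will fix v and measured thicknesses, then fit b on the release layer with ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].
4. We will check b at a second thickness before recommending a bake time.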